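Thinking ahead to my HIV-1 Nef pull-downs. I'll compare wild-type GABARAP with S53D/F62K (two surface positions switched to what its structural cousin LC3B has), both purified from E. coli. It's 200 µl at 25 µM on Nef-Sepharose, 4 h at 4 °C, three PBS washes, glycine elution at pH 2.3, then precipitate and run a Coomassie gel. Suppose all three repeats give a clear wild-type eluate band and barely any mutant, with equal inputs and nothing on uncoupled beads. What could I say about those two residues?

Let's imagine we declared these residues important for Nef recognition and turned out to be wrong. Equal inputs cover loading, and blank uncoupled beads cover sticking to the resin, but neither shows whether the mutant is folded.

For misfolding to erase the band at 25 µM, most of the mutant would have to be affected. We have changed two exposed positions to residues that LC3B accommodates in the same compact fold, leaving the core alone. If the protein purifies as a normal soluble preparation, wholesale unfolding is unlikely. A circular dichroism comparison could confirm that, but a local change in the binding surface is much the likelier explanation.

The other step we can't see is washing. We start with 5 nmol, roughly 70 µg, and Coomassie detects roughly 0.1 µg, so a faint band means very little was retained. However, a severalfold faster off-rate could empty the beads over three washes. That would still be a real binding defect, although we couldn't put a number on it or call binding abolished.

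So we could say that the double substitution strongly impairs direct binding to Nef, and that S53, F62 or both are important for the interaction. Their position near GABARAP's hydrophobic docking pockets fits a role in the binding surface, though the gel doesn't prove that each touches Nef. Single mutants would separate their contributions, and the reverse swap in LC3B would test whether they are enough to confer binding.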